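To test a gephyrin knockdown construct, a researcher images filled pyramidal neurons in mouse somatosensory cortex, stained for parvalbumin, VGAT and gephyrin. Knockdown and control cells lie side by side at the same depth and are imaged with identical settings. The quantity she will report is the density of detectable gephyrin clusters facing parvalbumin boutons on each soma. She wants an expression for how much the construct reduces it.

Counting bouton–gephyrin pairs is the usual approach, and it falls short when the goal is total synapse number, since some real somatic synapses lack detectable gephyrin. Laboratories disagree on how many, so anyone counting synapses should check against receptor staining.

Here, detectable gephyrin clusters are themselves the target, so the ordinary count is right. Each cluster facing a bouton contributes one pair, and G pairs on somatic area S give density D = G/S. The fractional reduction is therefore 1 − D(knockdown)/D(control). Calculate it per mouse using one threshold, and report it as cluster loss.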